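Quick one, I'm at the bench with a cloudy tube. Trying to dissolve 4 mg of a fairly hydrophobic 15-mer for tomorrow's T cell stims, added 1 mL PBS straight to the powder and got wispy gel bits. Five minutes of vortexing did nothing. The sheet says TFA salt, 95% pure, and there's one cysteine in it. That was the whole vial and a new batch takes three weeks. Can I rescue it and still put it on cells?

Yes, it's very likely recoverable. Don't filter it or discard anything, because the gel is your peptide. Bath sonicate for 5 to 10 minutes, no warmer than 37°C. If it stays cloudy, take 50 µL of the mixed suspension, add 50 µL DMSO and sonicate again. If that clears, do the same to the rest. You'll have 2 mg/mL in 50% DMSO, so stimulating at 5 µg/mL gives 0.125% DMSO, which T cells tolerate.

If the test stays cloudy, lyophilize the remainder overnight and dissolve it in 200 µL fresh, neat DMSO, spinning out the insoluble PBS salts. Without a lyophilizer, spin at top speed for 10 minutes and dissolve the pellet in DMSO. Keep the supernatant, and treat the concentration as approximate.

Avoid adding base, which speeds cysteine oxidation. DMSO slowly oxidizes it too, so freeze single-use aliquots at −80°C promptly. The TFA is fine at these dilutions.

Tomorrow, add the stock to warm complete medium while mixing and check for precipitate under the microscope. Run 1, 5 and 10 µg/mL to cover any losses, with a matched DMSO control.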